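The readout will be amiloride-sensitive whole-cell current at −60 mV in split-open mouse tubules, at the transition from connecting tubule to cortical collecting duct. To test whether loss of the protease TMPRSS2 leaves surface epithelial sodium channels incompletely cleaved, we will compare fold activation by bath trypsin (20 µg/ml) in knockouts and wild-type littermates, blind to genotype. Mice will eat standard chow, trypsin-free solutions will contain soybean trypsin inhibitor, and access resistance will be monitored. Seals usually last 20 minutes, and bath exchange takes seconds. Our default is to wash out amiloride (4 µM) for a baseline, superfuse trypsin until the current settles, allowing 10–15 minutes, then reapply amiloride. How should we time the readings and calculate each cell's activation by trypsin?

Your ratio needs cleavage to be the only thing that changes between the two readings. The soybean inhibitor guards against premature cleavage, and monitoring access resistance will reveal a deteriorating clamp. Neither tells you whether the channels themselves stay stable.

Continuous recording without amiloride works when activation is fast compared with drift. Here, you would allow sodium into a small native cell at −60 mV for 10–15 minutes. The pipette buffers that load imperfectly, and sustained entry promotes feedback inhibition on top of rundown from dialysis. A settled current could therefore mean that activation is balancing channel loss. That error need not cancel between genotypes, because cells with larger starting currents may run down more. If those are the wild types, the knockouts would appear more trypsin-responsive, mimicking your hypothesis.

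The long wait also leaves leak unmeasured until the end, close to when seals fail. So I need to know whether waiting buys anything. Trypsin at 20 µg/ml is close to 1 µM and reaches the exposed membrane in seconds, which favours fast activation. Further exposure gives it time to damage the channels as well, so there may be no plateau to wait for.

That argument supplies neither the best minute nor the direction of the background drift. Both come from a small body of experimental data on these tubules, where the response generally tops out at three to five minutes and then fades. Despite the reasons to expect rundown, untreated currents in this segment tend to rise slowly, which would inflate a simple before-and-after ratio.

I would therefore cycle amiloride off and on every two minutes throughout, taking each amiloride-sensitive current as the difference across reapplication. Record two baselines, at three minutes and one minute before trypsin, and fix the main reading at three minutes after its addition. Divide that reading by the second baseline. Then subtract the mean of the same ratio from mock-treated cells of the same genotype to obtain each cell's activation.

Follow a few pilot cells for about nine minutes to see the rise and fall directly. If your peak comes at a different time, move the reading for all groups before collecting data.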